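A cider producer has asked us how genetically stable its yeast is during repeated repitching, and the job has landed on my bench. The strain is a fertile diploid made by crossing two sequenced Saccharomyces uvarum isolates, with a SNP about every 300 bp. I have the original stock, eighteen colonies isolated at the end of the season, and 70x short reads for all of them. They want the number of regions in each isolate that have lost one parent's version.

The decision that matters most is to count a region only when at least ten consecutive SNPs support it, unless I have independent confirmation. A diploid can look homozygous at a few adjacent sites because the same badly aligned reads cover them all. That remains possible at 70x with unique mapping and indel realignment. With so many markers and so few real changes, accepting pairs and triplets could make a stable strain look unstable.

I'll begin with sites that are heterozygous in the original stock and callable in all eighteen isolates. Next I'll mark runs homozygous for the same parent and inspect depth for deletions or missing chromosomes. Ordinary depth won't prove that the genotypes are right. The ten-SNP rule goes in before any merging, and smaller runs go on an unconfirmed list with no mechanism attached.

Support for ten is thin and comes from a different hybrid and older software, so I need my own calibration. I'll sporulate several of these isolates and sequence all four spores from one tetrad apiece, because haploids are easier to genotype. A real tract will be 4:0. If I see 2:2, or occasionally 3:1 from meiotic conversion, the isolate still had both alleles.

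Then I'll bin candidates by SNP count, calculate contradicted divided by tested for each bin, and pick the smallest count at and above which nothing is contradicted. With no failures among n independent tracts, my 95% upper error bound is about 3/n. The cutoff will cover every comparably sequenced isolate, even those that won't yield four live spores.

Ten markers span about (10 − 1) × 300 bp, or 2.7 kb, so I'll miss some real small conversions. I'll still filter on marker number, since dense SNPs can support a short tract. The producer will get counts at several cutoffs, with any short tracts verified by spores or Sanger sequencing shown separately. I'll also explain that, after a whole season, one tract need not equal one repair event.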